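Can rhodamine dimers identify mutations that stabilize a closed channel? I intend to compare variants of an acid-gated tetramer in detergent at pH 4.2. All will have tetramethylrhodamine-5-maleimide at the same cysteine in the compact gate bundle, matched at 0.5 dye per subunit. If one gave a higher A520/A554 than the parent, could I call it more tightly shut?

Unequal labelling would normally be the first objection, but you are matching it. The harder issue is that you are comparing structures of possibly different rigidity through probes with next to no linker. Pair formation then depends on whether the framework lets the partners face each other, and a floppier framework may do that better.

A mutation that loosens your gate could therefore boost the 520 nm band and be catalogued as stabilizing. Opening can have this effect at one channel gate of this kind, probably by freeing the dyes, although that needn't hold for your parent or its variants.

Since dimer absorbance blends alignment with distance, calibrate it as a state marker using each variant's open and closed forms. Judge spacing by homo-FRET, the transfer between identical dyes that reduces anisotropy. Prepare every variant at 0.05–0.1 dye per subunit as well, and confirm that these sparse samples have similar anisotropies and that mean lifetimes agree throughout. A more closed variant should then show a larger anisotropy drop from sparse to heavy labelling than the parent does.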